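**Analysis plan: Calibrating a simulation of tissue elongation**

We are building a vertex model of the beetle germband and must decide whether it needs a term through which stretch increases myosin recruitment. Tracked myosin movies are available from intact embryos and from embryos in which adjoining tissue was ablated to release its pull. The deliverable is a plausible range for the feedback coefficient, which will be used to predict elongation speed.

These data arise from two simultaneous processes: cells load myosin unevenly onto junctions, and tissue movement turns those junctions. A score referenced to a body axis blends the two. Calibrating against it could assign passive rotation to the feedback coefficient and distort the predicted speeds.

After registering movies to elongation onset, we will fit each cell's junction intensities with I(θ) = m + a·cos2θ + b·sin2θ, defining θ from the long body axis. We will obtain A = √(a² + b²) per cell before forming embryo means, since averaging coefficients would reintroduce alignment. Within-cell intensity shuffles will estimate the noise floor.

The feedback coefficient will be fitted to between-group differences in A and dA/dt, with simulated cells measured identically. Angular offset, |½·atan2(−b, −a)|, will separately test the model's mechanics.

Support for such feedback is inconsistent across laboratories, so we will check whether stretching junctions gain myosin density faster than stage-matched junctions in released tissue. Embryo-level confidence intervals will set the coefficient's range, and predictions will span that range even if it includes zero.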